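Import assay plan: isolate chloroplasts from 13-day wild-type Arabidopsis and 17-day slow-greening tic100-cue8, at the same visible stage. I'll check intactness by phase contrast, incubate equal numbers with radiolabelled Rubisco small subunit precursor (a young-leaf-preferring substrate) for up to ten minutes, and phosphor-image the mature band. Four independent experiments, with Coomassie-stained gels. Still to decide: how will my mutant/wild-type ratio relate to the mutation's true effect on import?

Let's ask what makes the mature band. Labelled precursor must cross the envelope and be cleaved in the stroma, so surface-bound precursor doesn't count. With no import defect, equal numbers of comparably intact chloroplasts should give similar bands.

Could age fake a defect? This precursor prefers young chloroplasts, and our mutant is four days older. But we have matched visible stage, both samples are young seedlings, and slow greening should leave mutant plastids, if anything, less mature. To produce a substantial deficit, they would have to behave like those of distinctly older leaves, which is unlikely. Any residual mismatch would more plausibly flatter the mutant slightly.

Could we hide a defect by letting wild-type import plateau? That would push the ratio towards one, but ten minutes is short, and our earlier time points let us use the linear portion. We should keep normalising to chloroplast number, using Coomassie to check consistency within each genotype, since the mutant may contain less protein per plastid.

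So we can take the ratio of initial slopes as a fair estimate of the mutation's effect on import of this precursor, per chloroplast, at this stage. A ratio of 0.4 would mean roughly 60% slower import, with no age correction needed.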